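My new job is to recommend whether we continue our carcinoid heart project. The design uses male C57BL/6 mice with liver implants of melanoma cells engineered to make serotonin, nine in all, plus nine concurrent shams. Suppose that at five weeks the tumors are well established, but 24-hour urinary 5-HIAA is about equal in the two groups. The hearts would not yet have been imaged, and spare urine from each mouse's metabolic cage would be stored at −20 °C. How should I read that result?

I couldn't call that a failed model. In this kind of mouse, urinary 5-HIAA can be close to normal while urinary serotonin increases and right heart valve volume roughly doubles. Perhaps the extra serotonin leaves by another route, such as glucuronidation, or perhaps gut-derived 5-HIAA swamps the tumor's share. Neither explanation is established. What I can say is that a flat whole-body metabolite doesn't exclude a local excess of serotonin.

I couldn't call it a success either. Labs disagree in what they find, so I need to see whether serotonin separates our own groups. The spare urine lets me try that without touching the hearts.

I'd thaw the aliquots, clear them at 2,000 × g for 10 minutes at 4 °C, and acidify them to pH 2–3. Spiked samples would come first, since urinary serotonin can be near the detection limit and an unquantifiable peak would tell me little. Next I'd measure serotonin and 5-HIAA in triplicate, using C18 HPLC, electrochemical detection and 50–5,000 nmol/L standards. With creatinine from the same urine, I'd work out log(serotonin/creatinine) per mouse and compare the tumor group with its shams.

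A higher value could still owe something to tumor burden, so I'd want unmodified tumors of similar burden as a further control if we can manage it. A rise in those mice would mean treating the signal as nonspecific and checking the peak's identity by LC-MS/MS. Urine also can't show that the right heart is selectively exposed. For that I'd compare right ventricular with peripheral blood serotonin in additional animals kept out of the imaging.

My recommendation would therefore wait for the serotonin result. If it is flat as well, I'll measure serotonin in culture supernatant and right ventricular blood before advising that we stop. If it separates the groups, I'll adopt it as the main readout, report both markers, and send the hearts for imaging.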